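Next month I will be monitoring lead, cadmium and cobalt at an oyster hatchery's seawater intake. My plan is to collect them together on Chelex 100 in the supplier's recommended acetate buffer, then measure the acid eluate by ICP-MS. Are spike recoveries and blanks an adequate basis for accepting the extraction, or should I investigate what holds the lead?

They are adequate. What holds the lead matters when you claim recognition by an aptamer, since unrelated DNA on Sepharose can capture it too. Chelex involves no sequence recognition, and you want all three metals retained. Process blanks alongside spiked and unspiked seawater, rinse out the sea salts as directed, and elute with acid. For each metal, divide the increase in the amount found by the amount added. Keep the acetate buffer, and begin monitoring once recoveries and blanks meet your normal limits.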